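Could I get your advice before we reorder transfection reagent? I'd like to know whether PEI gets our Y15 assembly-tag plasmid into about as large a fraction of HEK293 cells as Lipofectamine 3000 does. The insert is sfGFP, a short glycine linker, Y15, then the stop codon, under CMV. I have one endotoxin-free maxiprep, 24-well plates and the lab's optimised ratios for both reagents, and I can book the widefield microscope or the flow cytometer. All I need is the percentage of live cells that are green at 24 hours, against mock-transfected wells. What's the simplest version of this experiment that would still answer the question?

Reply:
The unusual part of your construct is Y15, a self-assembling peptide that may gather sfGFP into clusters instead of leaving it evenly spread. That could complicate counting by microscope, where a cell with a few puncta is harder to score than a uniformly green one. A cytometer adds up fluorescence across the cell, though, so the pulse area should identify either as positive. The sfGFP should remain fluorescent when clustered, and both reagents deliver the same construct, so you don't need an untagged control.

Timing could matter a little, because expression after PEI can lag behind Lipofectamine. However, CMV drives strong expression in HEK293, sfGFP matures quickly, and you are asking about the fraction positive at 24 hours. Somewhat dimmer cells should still clear the mock threshold, so a time course would add little to your decision.

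Toxicity is more relevant, since the reagents may kill different numbers of cells and dying cells can autofluoresce in the green channel. A viability dye deals with that and supplies the live denominator you want. Any background from the reagents themselves is covered by your mocks. With a single endotoxin-free prep and ratios already optimised, there is no reason to titrate anything.

I would use one 24-well plate and book the cytometer. Seed eight wells to be about 70% confluent at transfection, giving three to PEI, three to Lipofectamine 3000 and one to a mock for each reagent. Use the same amount of DNA, around 500 ng per transfected well, at your established ratios. At 24 hours, trypsinise, add a far-red viability dye and collect about 10,000 live single cells per well. Set the green gate on the mocks and compare the mean percentages.

I'm fairly sure this will reveal any gap large enough to affect a purchase. If PEI comes within about ten percentage points of Lipofectamine, or whatever shortfall your work can tolerate, go ahead and order the PEI.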